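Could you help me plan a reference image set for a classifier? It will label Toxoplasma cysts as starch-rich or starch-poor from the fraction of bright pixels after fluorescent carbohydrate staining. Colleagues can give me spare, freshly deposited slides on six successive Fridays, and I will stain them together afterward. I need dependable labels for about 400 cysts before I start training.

Your labels will depend on how you preserve those slides. Every Friday, give them 30 minutes in 4% paraformaldehyde made in phosphate-buffered saline (PBS), followed by storage in PBS at 4 °C.

Avoid the usual jar of −20 °C methanol. Insoluble amylopectin does not need the protection from water that glycogen does, and methanol fixation with storage mutes periodic acid–Schiff fluorescence. Broad trends persist, but rich cysts can slip below your cutoff, teaching the classifier wrong labels. Never mix fixation methods in the set. Because shelf life in buffer is unknown, compare briefly stored and six-week-old slides from one preparation.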